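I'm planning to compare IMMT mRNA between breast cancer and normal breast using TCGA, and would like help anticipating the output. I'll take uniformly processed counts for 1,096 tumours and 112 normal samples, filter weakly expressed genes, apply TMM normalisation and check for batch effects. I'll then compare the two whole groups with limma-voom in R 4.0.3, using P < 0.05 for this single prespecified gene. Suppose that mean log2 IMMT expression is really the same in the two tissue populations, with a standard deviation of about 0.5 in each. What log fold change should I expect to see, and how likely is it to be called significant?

Expect a log2 fold change close to zero, falling between about −0.10 and +0.10 roughly 95% of the time, with about a 5% chance of being called significant. Any significant result would be a false positive, equally likely to point up or down.

The standard error of the difference between the means is 0.5 × √(1/1,096 + 1/112), or about 0.05 log2 units. A typical estimate will therefore be around 0.03–0.04 away from zero, which is a 2–3% difference in expression. To reach P < 0.05, it would need to exceed about 0.097 in either direction, or roughly 7%. The P value itself will be approximately uniformly distributed between 0 and 1, so 0.2 would be no more surprising than 0.8.

You might wonder whether having about ten tumours per normal sample tilts the comparison. Each group's sample mean estimates its population mean without bias whatever its size, and the standard error already accounts for both sizes. Imbalance can distort the false positive rate when the groups also have different variances, because the pooled variance then mostly reflects the larger group. Here both have a standard deviation of about 0.5, so pooling is appropriate. The imbalance simply means that the normal samples contribute about 90% of the variance of the estimated difference. Discarding tumours to match the groups would only raise the standard error to about 0.067.

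With around 1,200 residual degrees of freedom, limma's variance moderation will have very little effect, and the output should resemble an ordinary t test. Because IMMT is your single prespecified gene, keep all the samples and read the unadjusted P.Value column in topTable.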